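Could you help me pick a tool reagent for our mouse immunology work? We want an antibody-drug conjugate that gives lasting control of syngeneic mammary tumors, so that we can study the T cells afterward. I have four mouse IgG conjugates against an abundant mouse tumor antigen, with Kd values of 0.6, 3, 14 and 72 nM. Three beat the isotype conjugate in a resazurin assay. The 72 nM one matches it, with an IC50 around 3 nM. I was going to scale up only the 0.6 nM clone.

Make enough of all four for a pilot, because the one that matches isotype could prove the most useful. Occupancy is roughly C/(C + Kd), neglecting avidity. At 3 nM, where background killing is already substantial, that clone occupies 4% of its antigen, against 83% for your tightest. The assay gave it little chance to show specificity. Inside a tumor, tight binding can become a handicap by holding antibody beside vessels and speeding its removal.

1. Confirm that each antibody internalizes and that each conjugate binds cells specifically, titrating to about 1 µM. Exclude a clone only for failing these checks or for poor quality, such as aggregation.

2. Add antigen-negative cells to the resazurin assay and treat it as a description of payload sensitivity and background. Set no selectivity threshold. If mice are limited, keep contrasting affinities and epitopes.

3. Treat established tumors with equimolar doses at matched drug loading. Include the isotype conjugate, since this is where you establish target dependence.

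4. Reduce the dose about threefold at a time until the clones separate, and follow tumors for six to seven weeks. Spend most of your effort here. Generous doses mask differences, and early endpoints miss relapse.

5. Examine antibody distribution in tumors at 24–72 hours, and measure blood levels for at least three weeks, as the first week may show no difference. You will need a label or clone-specific reagent to distinguish your antibody from the animals' own IgG.

6. Scale up the conjugate that maintains control at a low, well-tolerated dose.

The case for moderate binders rests on limited xenograft evidence with antibodies that do not recognize host antigen. Yours may bind normal tissues, and the benefit may also vanish if your payload cannot reach neighboring cells. The pilot will show whether it holds in your model.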